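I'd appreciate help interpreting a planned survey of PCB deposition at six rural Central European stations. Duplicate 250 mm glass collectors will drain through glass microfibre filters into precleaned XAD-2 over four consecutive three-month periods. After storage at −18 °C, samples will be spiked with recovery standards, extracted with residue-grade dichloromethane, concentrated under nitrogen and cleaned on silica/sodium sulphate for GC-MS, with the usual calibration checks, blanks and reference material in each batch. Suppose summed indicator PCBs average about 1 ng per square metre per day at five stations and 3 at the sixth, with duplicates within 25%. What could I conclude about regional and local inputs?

A 250 mm collector has an area of about 0.049 square metres, so three months at 1 ng per square metre per day yields roughly 4.5 ng of indicator PCBs. The sixth station would yield about 13 ng. Individual congeners would range from tenths of a nanogram to a few nanograms, which is measurable in a concentrated extract.

At these amounts, PCBs from solvents, resin or laboratory air deserve consideration. However, contamination would need to contribute nanograms per sample to distort the background seriously, and the procedural blanks would reveal that. To create the contrast, it would have to add about 9 ng selectively to both collectors from one station. With precleaned resin and acceptable blanks, that is implausible. The threefold difference also comfortably exceeds the duplicate disagreement.

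Weather matters more to the interpretation, because deposition depends on both air concentration and removal efficiency. Rain, snow and low temperatures can increase the flux without any nearby emission. Explaining the whole excess would require roughly three times the precipitation or scavenging efficiency, which is unlikely among comparable lowland stations but possible if the sixth is a wet mountain site.

The five similar stations would therefore support a diffuse regional background of about 1 ng per square metre per day, expressed as bulk deposition, which largely excludes gas exchange with soil and vegetation. The sixth would have a real excess of about 2 ng per square metre per day. If its altitude and precipitation are comparable, a local or nearby input supplying roughly two thirds of its deposition is the likeliest explanation. The totals cannot identify that source, but congener profiles and the four seasonal results would help distinguish a persistent input from a single episode.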